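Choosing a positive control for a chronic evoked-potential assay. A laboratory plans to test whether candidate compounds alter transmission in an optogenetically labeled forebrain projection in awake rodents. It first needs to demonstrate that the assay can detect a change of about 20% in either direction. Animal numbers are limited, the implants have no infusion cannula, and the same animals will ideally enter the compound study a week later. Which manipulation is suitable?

I would use a calibrated change in test-pulse light power. It moves the response in either direction, needs no cannula, and leaves nothing to wash out before the compound study.

Collect an input-output curve for each animal and set the baseline near half maximum. From that curve, choose powers predicted to give 80% and 120% of the baseline response, which will usually not be 80% and 120% of the power. On another day, deliver 1 to 2 ms pulses every 20 to 30 seconds, recording a 20 minute baseline before switching to the lower, higher or unchanged setting. Test all three in randomized order, returning to baseline between them.

Analyze the initial slope blind, using quiet wakefulness only, since movement and drowsiness can shift responses by more than 20%. Include two vehicle sessions as long as the planned drug sessions, because drift and injection stress will probably set your detection limit. If the standard deviation of the within-animal treatment-minus-vehicle difference is 15 percentage points, about seven animals give 80% power to detect a 20% change at a two-sided alpha of 0.05.

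Changing the light mainly changes how many axons fire, so it validates measurement sensitivity without establishing sensitivity to a synaptic drug. For a synaptic check without carryover, add paired pulses 50 to 200 ms apart, bearing in mind that opsin kinetics also influence the ratio.

If you need a pharmacological control, systemic baclofen at roughly 2 to 5 mg/kg intraperitoneally is a reasonable candidate, because it reduces release at many forebrain synapses and clears well within a week. It only tests decreases, however, and can cause sedation and cooling, so pilot it in two animals first. Avoid plasticity induction, ketamine and psychostimulants, whose effects can outlast your washout.

Repeat the input-output curve before the compound study to confirm that each animal is still stable.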